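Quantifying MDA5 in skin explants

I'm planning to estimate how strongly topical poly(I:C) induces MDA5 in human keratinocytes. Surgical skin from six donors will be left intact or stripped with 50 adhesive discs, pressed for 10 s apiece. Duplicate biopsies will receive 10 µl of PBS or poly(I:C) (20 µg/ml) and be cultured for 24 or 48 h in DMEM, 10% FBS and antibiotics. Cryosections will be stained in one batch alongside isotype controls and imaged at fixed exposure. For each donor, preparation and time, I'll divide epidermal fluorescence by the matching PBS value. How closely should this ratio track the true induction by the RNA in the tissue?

Immunofluorescence rises roughly in proportion to antigen, on top of background, when sections are stained together and imaged below saturation. Subtract the isotype signal before dividing, since background pulls ratios toward one, and measure the living epidermal layers.

Stripping and culture could cause some apoptosis, but the matched PBS biopsies share that injury. To distort the ratio much, cell loss would have to be extensive or far greater with RNA, which is unlikely within 48 hours at only 0.2 µg per biopsy. Langerhans cells are too few to shift the epidermal average appreciably.

Your ratio should therefore track keratinocyte MDA5 induction reasonably well, giving an approximate fold change for each preparation and time.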